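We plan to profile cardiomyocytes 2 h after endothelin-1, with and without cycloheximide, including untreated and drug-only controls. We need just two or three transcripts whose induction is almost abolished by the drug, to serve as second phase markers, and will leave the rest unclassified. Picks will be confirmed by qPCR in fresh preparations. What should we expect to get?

Chance hits are the usual fear in a large profile, but your independent confirmation deals with those.

Your single late sample does resemble designs in which recovery hides an earlier effect. Here, transcripts inhibited by 20–80% at 1 h can look unaffected at 2 h, probably because cycloheximide promotes their later accumulation. That may well happen in your dishes. It produces a wrong answer, though, only if someone reads late resistance as proof of immediate early status. You will draw no conclusion about resistant transcripts, and catching up cannot make a transcript look strongly blocked.

Expect an incomplete but usable list of second phase transcripts, and keep your 2 h harvest. Select those that endothelin-1 induces significantly, that lose more than 80% of that induction with cycloheximide, and that don't respond to the drug alone. Take the strongest into your planned qPCR.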